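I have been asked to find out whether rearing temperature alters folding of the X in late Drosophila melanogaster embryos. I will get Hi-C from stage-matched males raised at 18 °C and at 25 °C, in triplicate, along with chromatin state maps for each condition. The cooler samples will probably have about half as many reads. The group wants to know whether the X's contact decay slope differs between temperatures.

A slope on the male X makes me think of homolog pairing. That chromosome decays a little more slowly than paired ones, so if I were setting it against an autosome or a female X, I would have to allow for its missing partner as well as its read count.

But both of my groups are male. The X is single at 18 °C and single at 25 °C, so pairing cannot differ between them, and I need no control for it.

That leaves the usual jobs. I will downsample raw reads until X coverage is equal, bin at 25 kb, and balance the X without its first two diagonals. Active chromatin has a shallower curve anyway, so I will use regions that keep the same state at both temperatures and handle the two states separately. For each replicate I will take the median signal P at separation s and fit log P = a + b log s over 50–375 kb.

If b differs between temperatures beyond replicate scatter, I will report a temperature effect. Otherwise I will report no detectable change.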